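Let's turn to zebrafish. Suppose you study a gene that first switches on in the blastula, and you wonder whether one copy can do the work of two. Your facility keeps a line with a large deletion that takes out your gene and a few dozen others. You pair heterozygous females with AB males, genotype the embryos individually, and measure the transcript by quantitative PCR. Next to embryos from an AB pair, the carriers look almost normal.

Before you conclude that the remaining copy has doubled its output, ask who made the eggs. The carriers' mother built hers with half the dose of dozens of genes. Your gene is zygotic, yes, but maternal products switch it on. Change those products and its expression may climb, so that a partial recovery passes for a full one.

What should you do? Put carrier males with AB females, and on the same morning set up your original pairing and the AB controls. For each direction, divide the carriers' mean by the control mean. Double that ratio and subtract one, and you have the fraction recovered. Bootstrap the embryos to put intervals on the two ratios and the gap between them. Your headline number comes from the carrier fathers, because there the mothers match. If the directions differ, show both.

Could you just use noncarrier siblings? Only if the altered egg scales both classes equally. Now, this warning rests on limited evidence from flies, and your deletion might do nothing. Swapping the parents is how you find out.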